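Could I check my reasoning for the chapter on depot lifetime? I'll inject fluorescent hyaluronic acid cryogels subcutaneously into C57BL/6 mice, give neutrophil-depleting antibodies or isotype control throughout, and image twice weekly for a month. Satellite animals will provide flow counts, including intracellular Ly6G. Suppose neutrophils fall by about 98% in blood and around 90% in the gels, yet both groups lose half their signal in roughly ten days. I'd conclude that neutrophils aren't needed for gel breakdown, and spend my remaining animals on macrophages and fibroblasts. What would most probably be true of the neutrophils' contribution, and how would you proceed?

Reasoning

I first wonder whether the depletion is real. The antibody can mask surface Ly6G, but intracellular staining covers that, and the gels themselves are being sampled. Bleaching should be minor with twice-weekly imaging, and if the dye is covalently attached, signal loss is a reasonable measure of breakdown.

The harder issue is what 90% depletion means inside a gel. An injected porous material can recruit a great many neutrophils, so a tenth of that infiltrate is still a substantial population sitting directly on the polymer. Their oxidants cleave hyaluronic acid, and if the normal influx far exceeds what is needed, the rate could be limited by accessible polymer or fragment clearance. A tenfold reduction might then leave the half-life unchanged.

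The antibody also does more than remove cells. Sustained depletion stimulates marrow output, so newly released neutrophils can keep reaching the gel despite nearly empty blood, and a snapshot count may understate their cumulative traffic. The gap between 98% and 90% already suggests that the gel is harder to clear.

Could macrophages or fibroblasts be responsible instead? Both can degrade hyaluronic acid, so that remains possible. But identical curves are expected both when neutrophils are irrelevant and when a few suffice, and loss beginning within days fits an early inflammatory contribution. Partial macrophage depletion could give an equally ambiguous negative.

I think it somewhat more likely than not that neutrophils still contribute materially, and I'm confident these data couldn't show they are dispensable. I'd write that breakdown was insensitive to a 90% local reduction. Before switching cell types, I'd spend the next animals on a profoundly neutropenic genetic model, such as myeloid Mcl1 deletion, with littermate controls, confirming near absence within the gels and including a neutrophil add-back arm. Delayed breakdown restored by transfer would implicate them, while unchanged breakdown in essentially neutrophil-free gels would justify moving on.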